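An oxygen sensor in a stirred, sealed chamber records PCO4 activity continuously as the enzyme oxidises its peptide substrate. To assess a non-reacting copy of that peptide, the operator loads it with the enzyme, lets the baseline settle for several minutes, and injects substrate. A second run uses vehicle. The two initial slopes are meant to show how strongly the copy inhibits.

Let the vehicle rate be v. In a simple model, competition leaves a fraction f of activity, while contact with the mimic during settling multiplies activity by A. The vehicle run lacks that contact, so R = vAf/v = Af. Because A can be several-fold, R can exceed one despite real inhibition. Estimating f requires bringing A towards one, so settle the enzyme alone and inject mimic and substrate together. Judge inhibition from that slope divided by its vehicle slope, allowing that some enhancement may remain. Run the original order separately to assess priming.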